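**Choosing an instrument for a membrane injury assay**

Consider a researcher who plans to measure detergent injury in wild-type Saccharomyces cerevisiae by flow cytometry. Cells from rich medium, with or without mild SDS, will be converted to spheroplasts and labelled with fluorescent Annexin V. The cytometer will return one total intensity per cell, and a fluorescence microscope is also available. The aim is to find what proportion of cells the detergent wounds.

Total intensity does not reveal where a signal lies. In digested yeast, position matters, because bud scars bind Annexin V even in unstressed cultures. A cytometer adds this background to the wound signal.

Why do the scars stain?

The cause is unsettled. Division may leave phosphatidylserine, the lipid that Annexin V binds, exposed there, or digestion may injure the membrane at those sites. In either case, the signal should not be attributed to the detergent.

The two signals are separated by shape. After Annexin V, apply the chitin stain Calcofluor white and image both. Scars appear as rings, whereas SDS-induced patches coincide with chitin spots. Gating out Calcofluor-bright cells is no substitute, since both structures contain chitin.

First confirm that patches in the mock sample lie mostly on rings, and record their frequency. Then exclude ring patches, retain all others, and compare the percentage of positive cells between treated and mock samples. Because this requires images, the researcher should use the microscope.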